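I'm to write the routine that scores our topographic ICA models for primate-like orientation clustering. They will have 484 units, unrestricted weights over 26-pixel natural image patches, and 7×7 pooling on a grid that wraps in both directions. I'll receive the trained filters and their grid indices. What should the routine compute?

Grid borders would normally complicate a clustering score, but a wrapped grid has none.

The harder matter is that "nearby" has two meanings, one of them created by training. Scoring similarity among neighbors that were trained to be similar tends to succeed, however the same items lie in physical space.

Grid indices here reflect energy correlations and track image position only locally. In primates, cortical neighborhoods and visual neighborhoods go together throughout the map. An index-based score would therefore award high marks to a model whose orientations are intermixed at every image location.

My routine must measure clustering among fitted receptive-field centers. It will fit Gabors, remove poor fits, and plot orientation at those centers without smoothing. For four, five and six orientation classes, it will bin each class's M centers into B equal cells, with B close to M, and compute D = Σ p log(pB) from the cell fractions p. It will return D's percentile among 10,000 uniform sets of M points. Middling or low values will count against domains, and high ones will trigger a further comparison with orientations shuffled among the centers.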